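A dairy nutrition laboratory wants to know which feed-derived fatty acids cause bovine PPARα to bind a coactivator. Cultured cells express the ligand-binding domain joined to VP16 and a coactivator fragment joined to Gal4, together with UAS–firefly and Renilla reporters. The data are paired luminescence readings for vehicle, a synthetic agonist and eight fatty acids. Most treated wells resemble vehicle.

Start from what produces light. In a simple model, firefly/Renilla equals B + kC, where B is background, k is a scale factor and C is the amount of receptor bound to coactivator. Therefore:

Fold change = (B + kC with ligand) / (B + kC with vehicle).

Whenever kC stays far below B, this approaches one, however good the ligand.

Now ask what limits C. Gal4 places the coactivator on DNA but does nothing to help the receptor grip it. PPARα partners with RXR. If that grip depends on dimerization, scarce endogenous RXR caps C, and a stronger agonist cannot be counted on to compensate.

It follows that RXR must be varied. Cotransfect unfused RXRα at zero and at several doses around 5 ng per well of a 96-well plate, keeping total DNA equal. For each coactivator, compare strong and weak agonists against vehicle within each mix, and inspect baselines. Adopt the lowest reliably responsive dose throughout. Because fatty acids may also act on RXR, include empty VP16 with RXR.

This model is unproven and extrapolated from FXR. The titration shows whether added RXR helps bovine PPARα.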